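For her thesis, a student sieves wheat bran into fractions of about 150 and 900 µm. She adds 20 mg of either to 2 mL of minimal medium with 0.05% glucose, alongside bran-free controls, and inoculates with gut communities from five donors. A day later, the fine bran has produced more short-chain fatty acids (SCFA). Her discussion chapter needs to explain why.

A sphere of diameter d has area πd² and mass ρπd³/6, where ρ is density. A total mass m therefore carries area 6m/(ρd), giving her fine bran roughly six times the outer surface.

That surface exposes food, but it may also house cells. Since both change together, bran alone cannot show that nutrient access explains the gain. She needs surface without food, which means washed inert beads at 150 and 900 µm. Area also depends on mass, so she should use 0, 20, 100 and 500 mg per tube.

SCFA must still come from carbon, so all these tubes need the same glucose. Beads can modestly lift production, fine ones most, even after 24 hours at 5%. She should try that concentration and one yielding about as much SCFA as bran.

Donor variation could obscure a small lift, so she reuses her donors and fits SCFA ~ bead size + bead mass + (1 | donor). The fine-minus-coarse bead gap at bran-like areas approximates the physical share. The mechanism is unproven and reports conflict, so her chapter should rely on her own bead measurements.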